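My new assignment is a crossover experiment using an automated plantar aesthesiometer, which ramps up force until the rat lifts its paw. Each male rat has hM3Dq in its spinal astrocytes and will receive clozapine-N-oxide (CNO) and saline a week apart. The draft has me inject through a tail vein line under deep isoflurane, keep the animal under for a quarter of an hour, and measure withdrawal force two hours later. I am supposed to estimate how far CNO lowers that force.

Using each rat as its own control will reduce noise, and the machine will apply force consistently. Neither helps if the dosing prevents the effect. What reaches the cord as the astrocytes switch on seems to matter most: touch and movement favor stronger nociceptive synapses, while their absence favors weaker ones. This draft removes that input, so I predict a CNO-minus-saline difference near zero, both at two hours and the next day. I would not predict raised thresholds from synaptic weakening alone.

I will switch to intraperitoneal injection in awake, habituated rats, let them walk immediately, and film the first 15 minutes. A quick whiff of isoflurane is tempting, but brief anesthesia is untested, so I will avoid it.

For each rat, I will subtract the change from baseline after saline from the change after CNO, then compare with control-vector rats treated identically. If the tail vein sessions must stay, I will add awake sessions as a positive control. Without those, I could not interpret a flat result.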